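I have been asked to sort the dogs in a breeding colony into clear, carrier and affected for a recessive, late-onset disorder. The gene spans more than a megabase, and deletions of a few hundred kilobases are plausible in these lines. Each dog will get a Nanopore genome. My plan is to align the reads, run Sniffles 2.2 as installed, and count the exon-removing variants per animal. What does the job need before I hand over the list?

A quick count could label an affected dog a carrier. At human PRKN, default Sniffles can report one large deletion while its coverage filter throws out a larger one on the other allele. Our gene might suffer in the same way, so I will first run a dog with a known large deletion through the pipeline.

Then each alignment gets two runs, one default and one with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. That restores the lost PRKN deletion, and my control should help show whether it is useful in dogs. I will accept extra calls only with matching depth and junction-crossing reads in IGV.

I also need depth plotted over the gene and its flanks. Relative to the diploid baseline, about 0.5 means one copy lost, 1.5 a duplication and 2 a triplication. Large human gains can stay uncalled even after tuning and realignment, so any shift without a call of matching extent goes for optical mapping.

No dog goes on the carrier list until both runs are done and its depth is explained.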